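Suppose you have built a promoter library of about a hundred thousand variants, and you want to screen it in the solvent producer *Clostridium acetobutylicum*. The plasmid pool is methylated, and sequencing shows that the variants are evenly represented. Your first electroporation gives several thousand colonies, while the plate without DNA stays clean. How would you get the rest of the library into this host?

The usual approach is to harvest near OD600 1, wash once and keep pulsing, but such cells transform poorly. Harvest instead at OD600 0.2–0.25, in early exponential phase. Grow about five times more culture to compensate, wash twice in ice-cold anaerobic sucrose-phosphate buffer, and resuspend in 1/200 of the culture volume. A protocol built on these changes can yield around a thousandfold more transformants, and its cells reportedly tolerate freezing in 10% DMSO. Results are mixed between laboratories, so compare both preparations with a replicating plasmid before spending your library.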